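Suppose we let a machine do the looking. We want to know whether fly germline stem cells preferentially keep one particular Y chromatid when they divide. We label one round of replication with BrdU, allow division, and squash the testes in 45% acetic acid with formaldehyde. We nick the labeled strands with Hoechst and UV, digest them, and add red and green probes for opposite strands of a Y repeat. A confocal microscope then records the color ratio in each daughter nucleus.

That ratio identifies a chromatid only if its old strand survives and its new strand disappears. Now think about our fixative. Within five minutes, 45% acetic acid can damage DNA enough for probes to bind with no BrdU present at all. The likely reason is that the acid leaves breaks, and exonuclease III will start from a break in either strand. A nucleus that should be red picks up green, and a real inheritance bias may be blurred. Better optics cannot help you, because the unwanted probe really is bound there.

So make your change at the bench. Fix for the same four to five minutes, but in 13% acetic acid with 4% formaldehyde. Then take testes that never saw BrdU through the whole procedure, and image them at identical settings. You should see essentially nothing. If you see spots, try less acid, checking that the tissue still spreads well enough to read. Thirteen percent is a working value from fly rDNA rather than a proven optimum, so let that control decide for your repeat.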